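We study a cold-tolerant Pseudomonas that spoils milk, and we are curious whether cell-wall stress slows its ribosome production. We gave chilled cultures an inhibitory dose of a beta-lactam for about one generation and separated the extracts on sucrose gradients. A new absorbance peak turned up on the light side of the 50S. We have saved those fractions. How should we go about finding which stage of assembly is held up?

A gradient peak forms whenever enough particles sediment at a similar rate, whether they are being built or falling apart. In E. coli, about a generation in vancomycin at 15°C can generate ~40S material that overlaps real 50S precursors, conceivably because cells lyse. This rests on little evidence and may not extend to your organism or drug, so first establish whether yours is an intermediate.

Start with a fresh time course. Check that your strain incorporates [14C]-uridine, supply it with the antibiotic, and take samples near 1%, 15% and 100% of a generation. Include vehicle and a translation inhibitor. Measure turbidity and RNA leakage, and rely on samples taken before any lysis. A peak that emerges only at the end may reflect injury.

Next, examine the saved fractions for unprocessed 23S rRNA and bound assembly factors, relative to equivalent vehicle fractions. Absent proteins alone could reflect breakdown.

Finally, wash labeled treated and vehicle cells and chase with 1000-fold excess unlabeled uridine. Assign an assembly stage only if the particle forms early, looks immature and goes on to mature.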